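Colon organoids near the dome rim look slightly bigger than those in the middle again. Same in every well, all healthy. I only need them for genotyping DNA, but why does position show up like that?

That's a normal diffusion effect, and it won't affect your genotyping. A dome is thin at the rim and thick in the middle, so position matters in a few ways:

1. Growth factors reach the rim more easily. Proteins move slowly through the gel, and the outer organoids take them up on the way in. Wnt matters particularly, because it is unstable and colon organoids depend heavily on it.

2. Oxygen, nutrients and waste exchange faster at the edge. Central organoids have more gel and more neighbours between them and the medium, especially late in a passage.

3. Seeding can be slightly uneven. Fragments may collect centrally before the gel sets, leaving those at the rim with less competition.

Large and small organoids from the same line carry the same genotype, so just harvest the whole dome. One reasonably full dome is usually plenty for PCR. Break it up in about 1 ml of ice-cold PBS, spin at 300 to 500 g for five minutes at 4°C, and remove the supernatant and hazy gel layer. Repeat the wash if much gel remains, then use a column kit or your usual proteinase K lysis. With a crude lysate, inactivate the enzyme at 95°C for ten minutes and use 1 to 2 µl per reaction. Pre-wetting the tip with BSA solution stops organoids sticking to it.

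If you ever need uniform sizes for an assay, plate several 10 to 15 µl domes at a lower density. For DNA, carry on as you are.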